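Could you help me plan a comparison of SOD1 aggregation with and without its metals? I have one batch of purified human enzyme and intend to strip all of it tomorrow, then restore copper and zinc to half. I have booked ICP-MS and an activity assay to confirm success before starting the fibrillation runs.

Set a third aside untouched, and measure its metals. Restoring copper can irreversibly oxidize cysteines, which both booked assays overlook, and the product may resist aggregation even where untouched enzyme succumbs. That connection is correlational, so check your own material.

Tag all three preparations with maleimide-PEG in SDS and compare gel shifts to count thiols. Run them together under conditions that aggregate the untouched enzyme, including restored protein stripped a second time. Unchanged thiols plus recovered aggregation support a metal effect. Anything less means relying on untouched versus stripped enzyme and stating the occupancy.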